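Laser capture lets researchers cut chosen neurons out of frozen sections, provided that they can see them. Soluble fluorescent labels are lost, probably by leakage, but labels attached to proteins spanning the membrane several times last through solvent dehydration. Giving up on them needlessly sacrifices cell shape.

Tuberculosis laboratories may similarly dismiss alkaline extraction, because it unpairs DNA and their library chemistry needs double strands. Some cleaned alkaline extracts sequence well all the same, although the mechanism is unknown. Both procedures leave more to detect than their harshness suggests.

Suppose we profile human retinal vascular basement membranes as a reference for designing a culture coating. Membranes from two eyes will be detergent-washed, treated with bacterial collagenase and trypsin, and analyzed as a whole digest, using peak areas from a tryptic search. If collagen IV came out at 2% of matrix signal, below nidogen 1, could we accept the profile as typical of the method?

It would be tempting to excuse the number, with collagenase cast as the solvent or alkali. But only the helical fragments need go missing, and the resistant NC1 end domains probably keep the signal strong. Expecting too little would let a suspect preparation become our reference.

Collagen IV normally remains a leading component here, at roughly 13–21% of matrix peak area, so investigate a value of 2%.

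1. Confirm that the collagenase supernatant was kept.
2. Centrifuge the final digest and examine it for undissolved membrane.
3. Inspect the NC1 peptide signals.
4. If digestion was incomplete, repeat with 50 units of collagenase in 200 µL for 24 hours at 37°C, followed by reduction, alkylation and overnight trypsin.
5. Before adopting the profile, look for prominent collagen IV with α1:α2 near 2:1.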